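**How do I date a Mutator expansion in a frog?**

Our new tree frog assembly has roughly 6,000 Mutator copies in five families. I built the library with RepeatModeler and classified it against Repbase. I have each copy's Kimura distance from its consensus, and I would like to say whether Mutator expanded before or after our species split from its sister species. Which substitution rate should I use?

**Accepted answer**

First check that those five consensuses encode a Mutator catalytic domain. Translate each in all six frames and compare the products with trusted transposases from diverse Mutator clades, plus hAT, P and other superfamilies. Keep the database entries that supplied your labels out of this reference set. Then profile-align the candidates to a curated DDE domain alignment with MUSCLE, looking for all three catalytic residues within their conserved blocks. Resolve alignable but doubtful cases with a maximum-likelihood tree.

This comes before choosing a rate because your 6,000 assignments rest on just five borrowed labels. Vertebrate entries have been filed under Mutator without transposase support, and a de novo library can inherit those names during classification. You could get an excellent date for the expansion of something else.

Date as Mutator only the families that pass, or that share termini and target site duplications with one that does. The rest can be dated as unclassified repeats. If all five fail, report "none confirmed" and footnote the raw total. They could still be decayed Mutator elements, but you would have no demonstrated Mutator expansion.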